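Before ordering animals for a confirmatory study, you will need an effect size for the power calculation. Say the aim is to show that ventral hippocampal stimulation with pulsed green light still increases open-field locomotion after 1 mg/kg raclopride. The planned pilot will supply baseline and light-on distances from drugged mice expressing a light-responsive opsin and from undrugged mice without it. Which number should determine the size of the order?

1. Expand the pilot so that both groups receive raclopride and saline, counterbalanced, with identical light. In this preparation, opsin-free mice also accelerate during illumination, but only when drugged, so the original comparison would overstate the effect and leave you short of animals.
2. Calculate light-on minus baseline distance per minute, because percentages balloon at low baselines.
3. Subtract the drugged controls' mean change from the drugged opsin group's. Only a reliable excess demonstrates survival.
4. Size the order from that difference, allowing for its uncertainty and both groups' variability.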